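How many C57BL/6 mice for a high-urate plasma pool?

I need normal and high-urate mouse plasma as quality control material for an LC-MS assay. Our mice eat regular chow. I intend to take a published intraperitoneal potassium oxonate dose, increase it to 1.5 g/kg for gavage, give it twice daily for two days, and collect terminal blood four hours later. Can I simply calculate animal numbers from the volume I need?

Your switch from injection to gavage is the thing to settle first, because the published effect size may not survive it. In ICR mice on regular chow, your exact schedule yields no measurable elevation at four hours. Partial uricase inhibition is the favored explanation, but it is unproven.

I wouldn't assume either outcome in C57BL/6. Experience is mixed across labs, and Kunming mice do develop raised serum urate, along with kidney damage, after seven days of oral oxonate.

Dose a few mice with saline or oxonate for your two days, feeding them and processing their blood identically. Measure urate around one, two, four and eight hours after the last gavage. That tells you whether and when to collect, though it won't reveal the mechanism.

If there is a useful peak, even a short one, bleed then. If there isn't, try 1.5 g/kg inosine with each dose, freshly suspended in saline at 5 mL/kg. ICR mice reach only about 120 µM that way. Calculate animal numbers once a regimen meets your pool's target.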